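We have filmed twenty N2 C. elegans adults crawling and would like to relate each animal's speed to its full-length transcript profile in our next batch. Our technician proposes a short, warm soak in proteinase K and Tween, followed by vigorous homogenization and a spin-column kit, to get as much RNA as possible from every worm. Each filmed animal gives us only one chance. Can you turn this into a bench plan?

Remove the soak and send each worm directly into a bead mill. Predigestion adds essentially no RNA, and it can leave what you recover partly degraded, however thoroughly you homogenize or purify afterward.

Before filming, load tubes with 350 µL of RLT, 1% beta-mercaptoethanol, and a 5 mm steel bead. Wash the animal, add it, and mill promptly without heat, initially at 20–30 Hz for two 2-minute bursts. Purify the centrifuged extract using RNeasy. Because one worm is too small for dependable quality checks, rehearse on pools and judge their ribosomal peaks as well as their yield.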